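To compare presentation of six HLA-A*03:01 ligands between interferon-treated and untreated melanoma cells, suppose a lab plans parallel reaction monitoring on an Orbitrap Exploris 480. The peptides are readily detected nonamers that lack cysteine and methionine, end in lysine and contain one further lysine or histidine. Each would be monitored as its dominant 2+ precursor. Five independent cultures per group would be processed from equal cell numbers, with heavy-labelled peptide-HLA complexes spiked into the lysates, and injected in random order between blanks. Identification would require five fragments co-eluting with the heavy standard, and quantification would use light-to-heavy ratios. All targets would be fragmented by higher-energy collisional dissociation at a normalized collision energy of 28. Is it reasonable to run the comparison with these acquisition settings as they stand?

The first thing I'd wonder about is whether 28 is enough energy for these peptides. Each has two basic side chains and carries two protons, so the charges could be held fairly tightly, leaving less mobile charge to drive backbone cleavage. That would worry me with arginines, which grip protons hard. Here, though, we have lysine and histidine, which release them much more easily on activation. I'd expect useful fragmentation at 28, with the terminal lysine supporting a y series and the other basic residue helping some b ions. A nonamer has eight bonds to break, so five fragments is a reasonable demand.

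Could individual tuning still improve the signal? Probably, for some of them. But they are readily detected, so we aren't struggling for the last few ions. And light and heavy forms fragment essentially alike, so an imperfect energy costs some precision without shifting their ratio. The same goes for any signal left in other charge states.

Then there's the interferon, which will probably raise HLA levels and crowd the treated samples with more peptides. That could change capture efficiency or ion suppression, but the standards go into the lysate as complexes, so they should share those losses along with the later ones. A co-isolated peptide could contaminate a fragment, though with high-resolution spectra and five fragments co-eluting with the standard, it would be unlikely to pass for the target.

What about the denominator? Equal cell numbers give presentation per cell, including any general rise in HLA, and that is a legitimate part of the effect you're comparing. There is no cysteine or methionine to oxidize unevenly, and the blanks and random order deal with carryover and drift.

I don't see anything here that would distort the comparison, so I'd run it with the settings as they stand.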